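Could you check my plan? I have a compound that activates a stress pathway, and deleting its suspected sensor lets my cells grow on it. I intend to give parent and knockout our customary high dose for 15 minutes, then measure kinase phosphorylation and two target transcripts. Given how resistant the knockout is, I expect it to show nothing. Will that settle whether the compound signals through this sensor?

Your knockout may well respond. Growth resistance does not guarantee silent signaling, because excess compound can enter a pathway by another route. First estimate the parent's IC90, the concentration that cuts growth by 90%, and express your customary dose as a multiple of it. Then test both strains with vehicle and roughly 1, 10 and 100 times the IC90. Base your verdict on the lowest doses that clearly activate the parent. A knockout that stays at its own baseline there supports sensor dependence in that range, even if it partly responds at the top.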